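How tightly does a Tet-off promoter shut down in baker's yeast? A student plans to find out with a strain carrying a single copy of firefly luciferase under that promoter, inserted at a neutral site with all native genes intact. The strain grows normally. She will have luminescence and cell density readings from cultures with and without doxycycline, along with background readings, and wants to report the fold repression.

A treated-to-untreated ratio measures change from wherever the untreated strain starts. Whether that is enough depends on what the starting point is meant to represent.

When a cell's only copy of a native gene is put under a repressible promoter, untreated cells are often taken to represent normal gene function. They can already be partly defective despite normal growth and transcript, as happens with one essential Candida albicans gene. Judging the gene's role then requires the wild-type parent and a native-promoter add-back.

Here the promoter drives luciferase at a neutral site. No yeast gene has lost an allele or its own promoter, and the untreated output is exactly the "on" state she wants to measure.

Each light reading L consists of background B plus cell density N times output per cell E. Thus L = B + NE, which gives E = (L − B)/N. Calculate E for each culture, and then:

Fold repression = E without doxycycline / E with doxycycline.

She should use the untreated cultures as her baseline and report that ratio.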